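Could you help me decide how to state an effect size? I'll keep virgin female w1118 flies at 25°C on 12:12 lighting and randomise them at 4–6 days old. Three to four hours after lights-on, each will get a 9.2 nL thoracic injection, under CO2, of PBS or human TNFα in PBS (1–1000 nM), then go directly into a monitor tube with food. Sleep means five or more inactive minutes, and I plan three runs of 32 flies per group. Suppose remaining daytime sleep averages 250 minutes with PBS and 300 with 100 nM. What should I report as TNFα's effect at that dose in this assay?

Let's start with what the two groups share. Both get CO2, a thoracic wound, 9.2 nL of fluid and a new tube at the same time of day. Recovery from anaesthesia can score as sleep, and injury can itself promote sleep, so 250 minutes is an injected fly's baseline. But randomisation puts those influences in both arms. To explain the gap, recovery would have to last 50 minutes longer in one group, whereas flies usually rouse from brief CO2 within minutes. TNFα might interact with the wound response, but that would still be its effect in this assay.

Next we check for a ceiling. Injection three to four hours after lights-on leaves 480–540 minutes of daytime, so we are moving from roughly 49% to 59% of the window asleep. There is ample room in both directions, and interleaving the injections keeps the windows comparable.

Could it just be the injected material's bulk? Multiplying 9.2 nL by 100 nM gives 0.92 fmol, or roughly 16 pg counted as monomer. That is negligible as an osmotic or nutritional load. A heat-inactivated control would help a later claim that the folded cytokine is required, but we don't need it to state this comparison.

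So we report the difference from vehicle: injection of 9.2 nL of 100 nM human TNFα increased remaining daytime sleep by 50 minutes relative to PBS-injected controls, from 250 to 300 minutes, or 20%, in virgin female w1118 flies. We attach a 95% confidence interval from an analysis that accounts for run, and show the other doses alongside. We also specify that 100 nM is the concentration in the needle and that sleep means at least five minutes of inactivity.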